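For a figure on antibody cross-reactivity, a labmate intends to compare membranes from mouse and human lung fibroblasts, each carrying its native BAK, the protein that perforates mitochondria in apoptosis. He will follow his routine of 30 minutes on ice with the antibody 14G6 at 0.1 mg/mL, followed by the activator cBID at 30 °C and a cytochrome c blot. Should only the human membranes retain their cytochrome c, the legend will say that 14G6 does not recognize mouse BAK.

That legend would be wrong. In fibroblast membranes, 14G6 does bind and efficiently block mouse BAK, provided the two are pre-incubated at 30 °C. Ice is sufficient for human BAK, so his routine would produce a convincing positive control beside a misleading negative. The warmth has to come before cBID does.

He should duplicate the mouse and human samples, holding one set on ice and the other at 30 °C. His current dose and time are a reasonable opening choice for both. Each set needs tubes with antibody omitted, cBID omitted and both omitted. He can then add cBID, assay the sets together, and measure protection against the antibody-free reaction from the same set.

Release caused by warming alone calls for a briefer or cooler step. Poor protection in both sets calls for more time, then more antibody, and a native gel shift to assess binding. Since the warm block is not known to be absolute, he should quantify whatever release remains. The figure should show both temperatures and base its mouse conclusion on the warm pre-incubation.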